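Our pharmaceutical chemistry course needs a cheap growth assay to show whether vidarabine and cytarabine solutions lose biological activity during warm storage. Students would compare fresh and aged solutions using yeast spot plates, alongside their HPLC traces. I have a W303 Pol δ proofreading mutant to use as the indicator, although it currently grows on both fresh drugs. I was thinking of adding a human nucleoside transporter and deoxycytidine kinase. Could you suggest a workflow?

That indicator could lead students to call good vidarabine inactive, because deoxycytidine kinase (DCK) phosphorylates it relatively poorly. How much response you would lose is unknown, but you can avoid the risk by replacing the transporter with human adenosine kinase (ADK).

The first phosphorylation is the chief obstacle for both compounds. Yeast's own uptake is sufficient on defined agar that omits thiamine, adenine, uracil and leucine, so human ADK and DCK together make it respond to both.

Insert the pair at LEU2, expressing ADK from the TEF1 promoter and DCK from the ADH1 promoter, and correct any adenine or uracil requirement. Engineer the parent too, and verify both proteins by western blot.

Prepare a standard series of each fresh drug, initially bracketing 10–20 μM. Spot threefold dilutions of the indicator, engineered parent and kinase-free mutant, and photograph them through day five. Students can then match aged samples to standards within the range giving graded inhibition. This use is unvalidated, so check the estimates against HPLC before the class.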